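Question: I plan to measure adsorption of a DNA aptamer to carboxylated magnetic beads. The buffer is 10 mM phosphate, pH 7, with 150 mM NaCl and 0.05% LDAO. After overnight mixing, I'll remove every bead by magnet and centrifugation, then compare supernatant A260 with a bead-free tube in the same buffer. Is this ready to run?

Best answer: Most people would worry about stray beads scattering light, but your separation covers that.

I'd look instead at inferring binding from a signal going down. Whatever else lowers that signal gets mixed into the answer. Spectroscopists meet this when they calculate hydrogen bonding from a fading infrared band: in certain light-oxidised amides, radicals also weaken the band, probably by associating with neutral molecules, and bonding is overstated.

In your tubes, detergent could remove DNA and make the beads seem stickier than they are. If your reference loses DNA too, the error could go either way.

LDAO at 0.05% can take free CpG oligonucleotide out of pH 7 saline, apparently as a precipitate you can't see, which resembles binding to negatively charged aluminum adjuvants. Not every lab finds this, and your aptamer may differ, so test it first. Add a tube containing aptamer but neither beads nor LDAO, process it identically, and read both controls against matched blanks. If they agree within replicate error, proceed. If the LDAO tube reads lower, cut the detergent until the gap closes.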